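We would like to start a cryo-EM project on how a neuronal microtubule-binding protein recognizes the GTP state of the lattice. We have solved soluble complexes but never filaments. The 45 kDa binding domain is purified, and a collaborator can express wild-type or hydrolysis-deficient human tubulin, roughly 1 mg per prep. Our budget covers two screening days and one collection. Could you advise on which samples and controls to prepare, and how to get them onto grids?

I would collect on microtubules of about 20% αE254Q and 80% αE254N, with decorated wild-type GDP microtubules as the comparison. Either mutant alone, like E254A, distorts the lattice. Collect the mixture decorated and undecorated, since binders can change its geometry.

- That ratio is a starting point for α1B/βIII. Tune it to wild-type growth speed and straight filaments.
- Confirm binding by TIRF or co-pelleting first, and practise freezing with brain tubulin. GMPCPP microtubules are your fallback.
- Polymerize from seeds in BRB80 with 1 mM GTP at 37 °C, starting around 20 µM mixture or 20–30 µM wild type. Avoid taxol, which alters the lattice.
- Adsorb 3 µl to glow-discharged holey carbon for 30–60 seconds. Apply freshly spun 20 µM binder twice in warm, low-salt buffer, quickly for wild type. Blot about four seconds at 30 °C and full humidity, then plunge.
- Screen ice and decoration against undecorated controls on day one, then optimize and check 2D classes on day two, expecting mostly 13 protofilaments.

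Process with a seam-aware pipeline such as MiRP, since ordinary helical averaging mixes α- and β-tubulin.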